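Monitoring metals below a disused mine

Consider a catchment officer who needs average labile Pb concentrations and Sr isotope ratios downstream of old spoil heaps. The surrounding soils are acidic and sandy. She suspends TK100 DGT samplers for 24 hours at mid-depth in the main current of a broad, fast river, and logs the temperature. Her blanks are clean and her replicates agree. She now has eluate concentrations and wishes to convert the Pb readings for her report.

The samplers hung in a large volume of moving water, away from any soil. This matters because TK100 exchanges protons for the cations it collects. When it is pressed against soil, the acid can apparently build up and detach sorbed Pb, giving concentrations several times those from Chelex. Soil resupply is therefore judged with Chelex. A river continually dilutes the protons and carries them off, and no bed of sorbed Pb rests against the window. The acidity of the surrounding land does not change this.

The ordinary calculation applies. First find the accumulated mass:

M = ce(Vlayer + Veluate)/fe

Here ce is the Pb concentration in the eluate, the volumes are those of the binding layer and eluate, and fe is the Pb recovery from TK100 for the fraction analysed. Next convert mass to concentration:

cDGT = MΔg/(DAt)

In this expression, Δg is the diffusion layer thickness, D the diffusion coefficient at the logged temperature, A the window area and t the exposure time. The officer reports cDGT as that day's average labile Pb, with no adjustment for acidification.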